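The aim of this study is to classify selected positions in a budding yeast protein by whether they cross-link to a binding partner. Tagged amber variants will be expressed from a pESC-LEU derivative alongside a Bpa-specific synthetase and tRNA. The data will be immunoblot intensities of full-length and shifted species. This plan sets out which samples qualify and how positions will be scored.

Only constructs made on a repaired backbone will qualify. Stock pESC-LEU contains tRNA3-Leu, beginning 463 nucleotides ahead of the LEU2 start codon. This gene is reported to strongly depress Bpa incorporation, so scoring unmodified plasmids could produce false negatives.

Before mutagenesis, we will confirm that its HpaI and SfoI sites are unique, delete the intervening segment, and religate. Acceptance requires a correct junction sequence and growth on leucine-free medium. Any replacement LEU2 vector will be inspected for the same gene.

Incorporation will be assessed from full-length signal with and without 0.5 mM Bpa. Substantial signal in its absence will be flagged as readthrough. A position will count as positive when its shift requires both Bpa and irradiation at 365 nm, using about 54 kJ per square meter over 15 minutes on ice. Negatives will be scored only after a known contact succeeds, and will not exclude proximity beyond roughly 3 angstroms.

Because support for the interference is qualitative, we will estimate its size using one variant on both backbones.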